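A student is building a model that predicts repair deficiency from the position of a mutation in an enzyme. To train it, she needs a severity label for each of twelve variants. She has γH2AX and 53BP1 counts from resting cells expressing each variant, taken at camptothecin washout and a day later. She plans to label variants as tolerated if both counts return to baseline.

**Why might her labels be wrong?** Both markers share a pathway and can disappear despite persisting breaks in some variants only. Her model could learn a severe variant as tolerated.

**What should supply the labels?** She needs neutral comets, in three independent experiments, ranking variants by treated minus vehicle mean tail moment at 24 hours.

**Can she skip the apparently tolerated variants?** No, they need testing most. Evidence is too thin to predict which variants mislead, so she should compare both assays in all twelve, plus wild type and empty vector.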